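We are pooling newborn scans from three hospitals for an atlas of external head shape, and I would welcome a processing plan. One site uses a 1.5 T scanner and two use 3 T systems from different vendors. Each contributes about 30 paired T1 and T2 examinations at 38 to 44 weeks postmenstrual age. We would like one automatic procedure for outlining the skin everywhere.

Make per-scan T1 thresholding your common starting point. Two-contrast Betsurf may sound more robust across hospitals, but T2 can inflate neonatal scalp errors roughly twofold, and full-term babies are not spared. Thresholding generally keeps pace with T1-only Betsurf while limiting the severe local errors that would deform an atlas.

Retain only complete scalps undistorted by movement or swelling. For each volume, maximise w0 × w1 × (m0 − m1)² over possible cutoffs, using the voxel fractions (w) and average intensities (m) of background and foreground. Make the mask solid in three orthogonal planes and extract its one-voxel edge.

Transfer between scanners is not established, so validate at every hospital. Draw reference outlines for about three infants at four ages, with a couple repeated independently. For thresholding and T1-only Betsurf, plot bidirectional nearest-boundary errors by site and age, showing individual means, 95th percentiles and maxima. When means barely differ, select on the last two. Require a clear local improvement before adding T2, and use tape circumferences to detect site offsets before pooling.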